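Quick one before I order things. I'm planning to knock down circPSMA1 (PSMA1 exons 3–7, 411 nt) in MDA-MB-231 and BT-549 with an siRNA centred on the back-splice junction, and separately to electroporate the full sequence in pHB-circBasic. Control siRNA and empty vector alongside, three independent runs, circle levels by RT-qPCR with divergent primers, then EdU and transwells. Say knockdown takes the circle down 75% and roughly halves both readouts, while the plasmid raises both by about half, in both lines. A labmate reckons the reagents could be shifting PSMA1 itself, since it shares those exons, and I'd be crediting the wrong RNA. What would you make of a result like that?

Centring the siRNA on the back-splice junction is what matters here. Exon 7 joins exon 3 only in the circle, so linear PSMA1 offers about ten matching bases at either site, too few for efficient Ago2 cleavage. Seed pairing is possible, but it usually represses weakly within coding sequence. The plasmid carries only exons 3–7, so even its uncircularised transcripts can't supply full-length PSMA1 protein.

For your labmate to be right, the two reagents would have to move PSMA1 by separate, indirect routes, in opposite directions, and far enough to change both readouts in both lines. That is much less likely than their acting on the RNA they were built to change.

I'd read your result as good evidence that circPSMA1 promotes proliferation and movement through transwells in these cells. Halving both readouts with a 75% knockdown, then raising both with overexpression, is a coherent reciprocal result. You can document linear PSMA1 in the same cDNA using primers outside exons 3–7, and I'd expect it to be flat. Go ahead and order.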